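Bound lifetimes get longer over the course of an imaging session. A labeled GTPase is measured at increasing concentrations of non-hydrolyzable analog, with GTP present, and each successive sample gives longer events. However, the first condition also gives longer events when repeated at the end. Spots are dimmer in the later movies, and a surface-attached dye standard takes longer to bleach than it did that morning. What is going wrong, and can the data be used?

Your excitation intensity is most likely falling during the session. Dimmer spots and a slower bleaching standard both mean less light is reaching the dyes, so events that were cut short by bleaching now last longer. Because you increased the analog in time order, that drift mimics a dose response.

Measure laser power at the objective when cold and again a few hours later. If it drops, suspect the laser or fiber coupling, warm up for an hour and realign. If it holds steady, suspect TIRF angle or focus drift, and see whether resetting them restores the brightness.

The data cannot be used as a titration as they stand, but may be salvageable. If you measured bleaching throughout with the same dye and buffer, subtract the matching bleaching rate from each observed rate. Trust the correction only if the first condition and its final repeat then agree, and check that dimmer spots have not caused missed or fragmented events. If bleaching accounts for most of the rate, report lifetimes as lower bounds and repeat. Meanwhile, comparing the highest concentration with the final repeat, taken under similar illumination, will hint at any real analog effect.

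Next time, randomize the concentrations and image the standard between samples. Use lower power or shuttered time lapse imaging so that bleaching is at least five times slower than dissociation.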